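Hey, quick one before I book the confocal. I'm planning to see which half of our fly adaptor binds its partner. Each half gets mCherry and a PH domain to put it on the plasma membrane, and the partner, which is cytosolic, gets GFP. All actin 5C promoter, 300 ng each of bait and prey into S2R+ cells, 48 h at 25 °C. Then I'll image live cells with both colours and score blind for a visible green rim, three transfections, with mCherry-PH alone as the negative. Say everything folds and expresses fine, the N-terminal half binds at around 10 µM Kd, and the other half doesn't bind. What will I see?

You should see a green rim with the N-terminal half, over some remaining cytoplasmic GFP. The other half and mCherry-PH alone should give diffuse green.

I did wonder whether 10 µM is too weak to show above the unbound prey, but anchoring concentrates the bait. Actin 5C expression plausibly gives several micromolar averaged over the cell, which becomes roughly tens of micromolar within the thin shell that the confocal resolves at the edge. That is at or above your Kd, so bound prey should make the rim roughly twice as bright as the cytoplasm, or better. It will be clearest in cells with strong red and moderate green. Go ahead and book.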